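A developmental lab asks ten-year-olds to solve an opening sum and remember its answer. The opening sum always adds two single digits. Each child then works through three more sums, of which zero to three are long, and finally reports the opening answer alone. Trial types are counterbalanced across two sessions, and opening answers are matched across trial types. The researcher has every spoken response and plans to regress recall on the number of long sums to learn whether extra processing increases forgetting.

Question 1. When would this sort of regression mislead, and does that apply here?

It misleads when remembered answers come from sums of different lengths and those lengths are tied to delay. Children recall multi-step answers worse, even though an answer's own sum does not lengthen its wait. Lists with a fixed mix give easier answers longer waits, hiding forgetting. Here every remembered answer comes from a two-number sum, so own length cannot differ between conditions.

Question 2. How should the analysis proceed?

It should go ahead as planned. Score recall against the opening answer the child actually produced, then fit logit(probability correct) = child intercept + session + d × number of later long sums. Own length and position are constant and need no terms. Check that the sessions broadly agree before pooling them.

Question 3. What would a negative d mean?

It would mean that additional processing makes the answer harder to recall. Longer sums add both time and interfering numbers, so the slope measures their joint effect and does not isolate decay.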